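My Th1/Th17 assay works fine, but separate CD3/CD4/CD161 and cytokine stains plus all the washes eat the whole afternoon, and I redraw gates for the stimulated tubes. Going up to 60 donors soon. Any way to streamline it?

I'd move to a single stain after fixation and permeabilization, with surface and cytokine antibodies together. This also picks up the CD3 and CD4 internalized during stimulation, so your gates should shift less. It may recover some CD161 too, which CD8 cells appear to internalize after PMA/ionomycin, though this is less certain for CD4 cells.

- Compare both methods on three or four donors first. CD161 clone DX12 works after Foxp3 fix/perm buffers, but check other clones or buffers. CD161+ frequencies should roughly agree in unstimulated cells, and a gain only in stimulated cells suggests recovery. If fixation harms your clone, switch clones or add it beforehand with the viability dye, accepting a possible undercount.
- Work in 96-well plates with a multichannel. Allow 15 minutes for viability staining, wash, fix for 20 minutes, wash twice in perm buffer, stain with one master mix for 30 minutes, and wash twice.
- Split the day after fixation. Cells can wait overnight in staining buffer at 4°C, provided you treat all donors alike.
- Build one gating template on stimulated samples, with generous lineage gates, and apply it to the unstimulated ones too. If CD4 still smears, gate CD3+ CD8-negative cells, accepting that this includes some γδ and MAIT cells that can make IL-17.

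For 60 donors, I'd freeze PBMCs and run batches of 10 to 12 with a consistent overnight rest, the same antibody lots and a reference donor on every plate. If you need to match existing fresh-cell data, stimulate fresh and freeze the fixed cells for batch staining, after checking that in your pilot.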